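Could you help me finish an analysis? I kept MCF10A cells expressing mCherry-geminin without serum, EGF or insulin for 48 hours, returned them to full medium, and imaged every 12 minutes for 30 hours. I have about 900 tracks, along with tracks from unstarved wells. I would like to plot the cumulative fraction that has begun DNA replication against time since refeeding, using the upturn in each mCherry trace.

Traces like yours arise because APC/C-Cdh1 destroys the reporter during G1 and lets it accumulate once the ligase switches off. Unstarved MCF10A cells begin replicating at about that moment. After starvation, expect roughly another hour before EdU becomes detectable, so a curve built from upturns will sit too far left.

To find the shift, proceed as follows.

1. Estimate every upturn, t0, with the same fit, F(t) = a + b·t + c·max(0, t − t0).
2. Image fresh refed and unstarved wells, add EdU for 10–15 minutes during the wave of entry, and fix straight away.
3. Link nuclei to tracks and form 24-minute bins of time since t0, aiming for over 50 cells apiece.
4. For each condition, read d where median EdU becomes persistently higher than in reporter-low G1 cells.
5. Build your curve from t0 + d − refeeding time.

Verify that d repeats between experiments and is near zero without starvation. If you cannot calibrate yet, declare an assumed one-hour shift for the first cycle after refeeding only. It is a population estimate with little replication behind it.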